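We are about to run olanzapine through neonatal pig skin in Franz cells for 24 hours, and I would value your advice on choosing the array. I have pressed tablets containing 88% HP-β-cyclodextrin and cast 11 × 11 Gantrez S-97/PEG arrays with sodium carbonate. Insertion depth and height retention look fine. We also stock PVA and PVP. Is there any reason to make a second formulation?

Yes. With that much cyclodextrin dissolving above them, your Gantrez needles may lose their ends in the skin by removal time. Neither of your measurements would warn you. Crosslinked PVA/PVP appears to tolerate these tablets, although the evidence is narrow and nobody can yet tell you when breakage begins.

1. Prepare, by weight in water, 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid. Cast, dry and crosslink for three hours at 130 °C.
2. Mount each formulation with your olanzapine tablets for the entire 24 hours. This matters most, because you are choosing a gel and tablet together.
3. Add matching cells with glucose in place of cyclodextrin. Expect little or no permeation from these, as they are damage controls.
4. Photograph every array and unwiped site under magnification. Compare plugged pores with blunted needles.
5. Report 100 × missing tips / 121 for each initially complete array.

Breakage that also affects the controls suggests trouble with curing, swelling or handling. Breakage exclusive to cyclodextrin means changing gels. Let olanzapine delivery decide only between arrays that stay whole.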